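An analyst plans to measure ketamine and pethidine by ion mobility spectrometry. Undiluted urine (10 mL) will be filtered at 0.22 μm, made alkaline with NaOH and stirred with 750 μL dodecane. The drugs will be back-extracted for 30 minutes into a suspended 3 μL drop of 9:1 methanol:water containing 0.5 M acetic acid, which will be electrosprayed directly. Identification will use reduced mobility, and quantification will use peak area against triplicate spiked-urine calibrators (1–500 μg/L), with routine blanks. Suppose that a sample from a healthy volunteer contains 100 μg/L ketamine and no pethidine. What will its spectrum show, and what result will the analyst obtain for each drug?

The expected spectrum has the usual solvent ion peaks, a protonated ketamine peak at the calibrators' reduced mobility, and nothing above background at the pethidine position.

Urine components reaching the drop could add peaks or compete for charge, but they must first enter dodecane from alkaline water and then be trapped by acid. Salts, urea, creatinine, proteins and ionized acids largely fail the first step, and neutral fats stay in the dodecane. That leaves lipophilic bases. A heavy load of nicotine or another basic drug could matter, but nothing suggests one here, and a false pethidine result would also require a matching mobility. Modest suppression from ordinary urine is shared by the spiked-urine calibrators, while the blanks reveal background peaks. Mobility depends on the ion and drift conditions, so traces of matrix should not shift it appreciably.

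The straightforward reading holds. The analyst should identify ketamine and measure about 100 μg/L, well within the calibration range, and report pethidine as not detected.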